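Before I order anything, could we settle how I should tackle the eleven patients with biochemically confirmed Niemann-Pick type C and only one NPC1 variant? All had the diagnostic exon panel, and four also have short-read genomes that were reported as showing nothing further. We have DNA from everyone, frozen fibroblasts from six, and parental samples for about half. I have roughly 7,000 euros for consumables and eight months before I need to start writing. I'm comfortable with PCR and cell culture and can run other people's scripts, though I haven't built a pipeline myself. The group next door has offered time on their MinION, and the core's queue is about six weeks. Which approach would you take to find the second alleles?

I'd start with NPC1 cDNA from the six fibroblast lines, with nonsense-mediated decay blocked, and sequence it on the MinION. The missing alleles are probably deep intronic or structural, and RNA can expose both.

- In month one, thaw the cells and get the four genomes' raw data. Run SpliceAI across NPC1, run Manta, and inspect the reads, since a negative report may barely cover introns. Check everyone for the known pseudoexon variant c.1554-1009G>A, confirm NPC2 was covered, and run MLPA unless dosage was already tested.
- In months two and three, grow patients and two or three controls with and without cycloheximide (100 micrograms per ml for four to six hours). Amplify the roughly 3.8 kb coding region, whole or in overlapping pieces, then barcode, sequence, align with minimap2 in splice mode and view in IGV.
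- In months four and five, cover the roughly 55 kb gene and its promoter with overlapping 8 to 10 kb PCRs in anyone unsolved, including those without cells.
- Keep the remainder for Sanger confirmation, phasing with parents or long reads, and minigenes for candidates lacking RNA.

Run rare variants from the genomes and long PCRs through BPHunter too, since branch point changes can score low or even zero in SpliceAI. Keep those with a BPHunter score of at least 3, and separately flag any new AG between the branch point and the natural acceptor. These are only candidates, so test them for exon skipping and intron retention.

As rough allowances, budget 1,500 euros for culture and RNA, 2,500 for nanopore supplies and 1,500 for PCR, MLPA and Sanger, leaving 1,500 spare. Order flow cells once the PCRs work, as they have a short shelf life.

Use each patient's known variant as an allele marker. If the other allele is scarce but recovers with cycloheximide, look for a premature stop, often in a pseudoexon. If it stays scarce, suspect a promoter defect, a deletion or a lost primer site.

Core RNA-seq is better if the cDNA PCR proves troublesome, but submit by month three to allow for the queue. Nanopore adaptive sampling is better for suspected rearrangements, which PCR can silently miss, though it needs long, intact DNA and you could probably afford only one or two patients.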